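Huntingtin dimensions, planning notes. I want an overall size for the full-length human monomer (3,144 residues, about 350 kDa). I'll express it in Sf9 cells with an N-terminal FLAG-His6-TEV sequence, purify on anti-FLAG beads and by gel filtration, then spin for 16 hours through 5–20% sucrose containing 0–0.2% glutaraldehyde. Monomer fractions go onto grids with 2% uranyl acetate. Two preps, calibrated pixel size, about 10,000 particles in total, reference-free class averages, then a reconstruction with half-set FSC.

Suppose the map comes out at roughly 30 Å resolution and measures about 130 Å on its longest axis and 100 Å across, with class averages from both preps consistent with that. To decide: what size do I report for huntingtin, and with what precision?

The tag adds roughly 25 residues, or about 3 kDa, which is under 1% of the mass. To alter the overall dimensions, it would have to rearrange a large HEAT-repeat scaffold. That is unlikely, because it sits on the already flexible N-terminus, ahead of the polyglutamine and proline-rich stretches. Its own density should be invisible at 30 Å, so I see no need to cleave it for this measurement.

The dimensions are also physically sensible. A 350 kDa protein packed into a solid sphere would be roughly 95 Å across, so 130 by 100 Å fits a somewhat elongated particle with internal cavities. Agreement between the two preps supports reproducibility.

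With pixel size calibrated, precision depends mainly on the stain boundary and contour level. Half the resolution is a reasonable rough allowance, though it is not a statistical confidence interval.

I will report the huntingtin monomer as approximately 130 × 100 Å (13 × 10 nm), roughly ±15 Å per dimension, measured by negative-stain EM of crosslinked protein at about 30 Å resolution.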